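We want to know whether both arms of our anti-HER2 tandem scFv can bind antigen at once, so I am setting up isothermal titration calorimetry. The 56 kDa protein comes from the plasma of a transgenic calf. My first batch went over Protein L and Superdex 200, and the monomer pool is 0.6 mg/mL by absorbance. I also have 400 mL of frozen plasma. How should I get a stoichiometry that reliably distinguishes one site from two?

Your fitted stoichiometry depends directly on how much of that 0.6 mg/mL is product. If a quarter were something else, two working sites would look like 1.5. Although Protein L supposedly ignores bovine immunoglobulin, its eluates can contain IgG, albumin–product complexes and a 50 kDa kappa-chain species that travels with monomer. This is documented for only one construct, so examine your pool as in step 5, and prepare the next batch as follows.

1. Precipitate the plasma at 50% ammonium sulfate saturation and redissolve in PBS. This leaves most albumin behind. At 30%, expect to lose over half the product.
2. Bind to Protein L, wash, elute with acid, neutralize and exchange into PBS at pH 7.2.
3. Check on an aliquot that your protein passes through Protein G, then run the batch and **collect the flow-through**. IgG binds, whereas your protein has no Fc. Protein A is riskier because it can bind VH3-family fragments.
4. Assay bovine IgG by ELISA, calculate removal as 1 − (IgG mass after / IgG mass before), and measure product recovery.
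5. Run Superdex 200, then silver-stain about 500 ng per fraction on a nonreducing 8% gel. This check matters most for your concentration, since kappa chains can survive every column. On reduction, disulfide-linked light-chain dimers drop to about 25 kDa while product stays near 56 kDa. Blot for product and albumin, which run close together unreduced.
6. Pool the cleanest monomer fractions. Leave out the dimer shoulder, since albumin complexes mainly elute early.
7. Titrate antigen into the pool, subtract dilution heats and fit the stoichiometry. If kappa chains remain, include a titration with an irrelevant protein and determine concentration with a calibrated product-specific assay.

Do not interpret a low value as a blocked arm until both the product and antigen concentrations are secure.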